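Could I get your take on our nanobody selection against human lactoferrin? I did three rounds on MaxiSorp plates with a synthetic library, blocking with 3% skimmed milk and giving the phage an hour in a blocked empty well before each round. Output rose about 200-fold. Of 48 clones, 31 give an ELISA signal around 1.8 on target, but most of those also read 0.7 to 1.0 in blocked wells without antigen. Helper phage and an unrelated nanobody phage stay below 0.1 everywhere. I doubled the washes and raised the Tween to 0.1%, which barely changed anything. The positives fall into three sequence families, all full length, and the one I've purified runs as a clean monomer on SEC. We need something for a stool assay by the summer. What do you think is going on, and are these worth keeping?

My best bet is that your nanobodies cross-react with bovine lactoferrin in the milk. It is about 70% identical to the human protein, and its low abundance would explain both the weaker signal and the ineffective preclear. Clean controls, resistance to washing and a monomeric protein make general stickiness less likely, though binding to another milk component is possible.

Keep all three families for now. Test each against human lactoferrin, bovine lactoferrin, milk and an unrelated protein, using fish gelatin as both blocker and diluent. Also preincubate dilute phage with up to 1 µM of either lactoferrin. If bovine lactoferrin binds directly and competes away the milk signal, you have your answer. Drop anything that binds the unrelated protein.

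Cross-reactivity matters because dairy, formula and supplements can put bovine lactoferrin in stool. Look first at your few positives with low background, since they may already be human-specific. Otherwise, take the round two output through two milk-free rounds with about 1 µM soluble bovine lactoferrin as competitor, then screen 96 clones.

Use biotinylated human lactoferrin in solution for that, at 50 then 10 nM, to favour native epitopes. Check sandwich pairing and spike recovery in stool extract early. A cross-reactive clone could still serve as the detector alongside a human-specific capture antibody.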